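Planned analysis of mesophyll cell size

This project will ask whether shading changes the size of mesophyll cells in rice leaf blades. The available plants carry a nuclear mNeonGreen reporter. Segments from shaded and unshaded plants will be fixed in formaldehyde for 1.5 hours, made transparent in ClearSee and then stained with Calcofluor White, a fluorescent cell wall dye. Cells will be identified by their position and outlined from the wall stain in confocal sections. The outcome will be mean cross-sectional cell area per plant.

Preparation will follow the standard schedule, because every measurement comes from a dye applied after clearing. Fixation and ClearSee do cause trouble when the result depends on seeing certain fluorescent proteins. In rice leaf blade mesophyll, nuclear mNeonGreen is almost undetectable after this treatment, and an experiment on its expression would require live, scraped leaves. Here the reporter is used neither to find cells nor to measure them, so losing its fluorescence cannot change an outline or exclude a cell.

We will sample the same region of the same leaf on each plant and process both light treatments together. Images will be taken in the Calcofluor White channel at comparable depths. An analyst unaware of the treatment will trace each complete mesophyll cell at its widest section, and areas will be averaged within plants. We will report the difference between shaded and unshaded plants with a 95% confidence interval, treating the plant as the unit of replication. All segments will go through the 1.5-hour fixation and clearing as planned.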